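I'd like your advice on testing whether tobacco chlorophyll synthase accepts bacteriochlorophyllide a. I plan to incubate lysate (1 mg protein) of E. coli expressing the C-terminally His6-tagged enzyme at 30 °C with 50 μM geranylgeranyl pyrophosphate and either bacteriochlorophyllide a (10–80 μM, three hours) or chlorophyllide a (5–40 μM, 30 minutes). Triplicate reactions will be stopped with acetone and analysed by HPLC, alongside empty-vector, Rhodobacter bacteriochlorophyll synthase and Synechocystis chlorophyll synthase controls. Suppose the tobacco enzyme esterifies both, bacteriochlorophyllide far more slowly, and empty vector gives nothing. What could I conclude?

The obvious reading is that tobacco chlorophyll synthase accepts bacteriochlorophyllide a but much prefers chlorophyllide a. The empty-vector result shows that neither the E. coli lysate nor the incubation alone makes the ester, and the Rhodobacter and Synechocystis reactions provide reference products for identifying your HPLC peaks. The two pigment families also have very different absorption spectra, so their esters are readily distinguished.

What could undo this is if the tag or the bacterial host had given the enzyme an ability that it lacks in the plant. For that to happen, the pigment-binding site would have to change enough to admit a substrate it normally excludes, while still catalysing its usual reaction. The substrates differ in having an acetyl or vinyl group at C3 and in the reduction of ring B, and discrimination between them depends on the residues lining that site. Those residues are the same whichever organism makes the protein. A short terminal tag or unfamiliar membrane lipids can affect how much enzyme folds properly and how fast it turns over, but they are unlikely to create a new specificity. Your enzyme's strong preference for its natural substrate is what a properly folded synthase should show, and slow turnover of a close analogue is ordinary enzyme behaviour that needs no artefact to explain it.

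The straightforward reading therefore holds. You could conclude that tobacco chlorophyll synthase esterifies bacteriochlorophyllide a with geranylgeranyl pyrophosphate in vitro, giving geranylgeranyl bacteriochlorophyll a. Report both activities as product per minute per milligram of lysate protein, using the shared 10–40 μM range for direct comparison and noting the different incubation times. The enzyme's preference for chlorophyllide a is strong, but it is not absolute.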